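In a convolutional network used to predict spiking in monkey auditory cortex, shuffling the trained weights gives worse predictions than re-initializing them, and much worse ones for monkey vocalizations. Using the shuffled network as your untrained control therefore inflates the apparent benefit of training.

One possible explanation is that large trained weights, once shuffled, saturate units and lose stimulus information. Another is that learned normalization statistics and biases no longer fit their inputs. Neither is established, but fully re-initializing avoids both.

Build your control by creating the same architecture with its default initialization. Load no trained weights, biases or normalization statistics, and keep the fixed preprocessing identical. As a precaution, use several seeds. Fit the same readout to the trained and re-initialized networks, and report the training benefit as the trained score minus the re-initialized score. In speech-recognition networks, training still helps by this measure, but much less with spectrogram input than with waveform input.

Also report a linear model fitted to a strong spectrogram. For these monkey responses, a cochleagram with 211 filters spanning 50 to 8000 Hz and 87.5% overlap, downsampled to 20 Hz, outperforms several alternatives. If you use a mel spectrogram, log-scale the amplitudes, because omitting this greatly weakens it. Early re-initialized layers often roughly match the cochleagram when the network takes a spectrogram as input. They can fall below it with waveform input, and sometimes with spectrogram input, so that shortfall alone does not mean your control is faulty.

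The shuffling penalty is known from one architecture, a ResNet50 with cochleagram input, predicting multi-unit activity in squirrel monkeys, and its size depends on the stimuli. It isn't established for transformers, recurrent or waveform-input networks, or other species and senses.

If you want to keep a shuffled control, check it on each stimulus set. Fit the same cross-validated, time-lagged ridge regression to the network's input and each layer of both controls, using a few seeds. If the re-initialized early layers score far below the input regression, inspect preprocessing, activations and regularization first. Otherwise, keep shuffling if the controls agree within seed variation at every layer you report, and switch if they don't. This shows whether the choice matters, but not why.

If you are only ranking trained networks against each other or a spectrogram model, you need not rebuild any control. If you want to say how much training contributes, use the re-initialized network.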